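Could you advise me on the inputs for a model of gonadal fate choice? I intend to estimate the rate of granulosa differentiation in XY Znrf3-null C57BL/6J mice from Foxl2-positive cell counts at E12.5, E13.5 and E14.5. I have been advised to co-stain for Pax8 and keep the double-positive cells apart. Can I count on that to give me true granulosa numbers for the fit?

No, it gives marker-defined counts. Supporting-like cells expand and gain Foxl2 in this mutant, potentially inflating your rate. Co-staining shows how many cells are ambiguous, but it may miss the faintest supporting-like cells and flag immature granulosa cells.

Run Foxl2/Pax8/Sox9 RNAscope on a few mutants and matched controls across your stages, confirming that weak Pax8 exceeds negative-control background. Count the Foxl2-positive cells carrying any Pax8, then fit with and without them. If your conclusion holds, keep the usual counts. If it changes, try co-staining all samples, and report both groups and both fits.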